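Can several reporters all give the same false impression? Cell biologists time protein export by freeing a tethered cargo with biotin. After long starvation, this reporter can look slow while other assays look normal, possibly because release itself is delayed. More cargoes on that tether cannot establish a general defect. Whatever disturbs a shared step disturbs every test that relies on it.

**Exercise**

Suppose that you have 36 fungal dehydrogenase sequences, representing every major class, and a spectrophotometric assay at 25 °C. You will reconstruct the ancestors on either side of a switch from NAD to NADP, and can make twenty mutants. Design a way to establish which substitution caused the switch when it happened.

**Solution**

Every mutant and alternative ancestor would pass through one upstream step, so their agreement cannot vouch for that step. The alignment is your tether, and the constructs are its cargoes. Unlike the export problem, this one calls for richer input more than a different assay.

Reconstruction has its own particular bias. When the few sampled descendants gained a residue independently, it can infer one gain, too early. That residue may reverse cofactor preference in every background you try, although it never arose on this branch.

1. Collect all usable homologs, including early-branching members within classes and close outgroups.
2. Re-estimate the tree and both ancestors, and relist the differences.
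3. Check each candidate's posterior probabilities at both nodes, and count its origins.
4. Test revised candidates, singly and combined, in the revised older ancestor.

Report a likely historical cause only if both timing and effect survive. Otherwise, describe an effective substitution as sufficient in that background.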